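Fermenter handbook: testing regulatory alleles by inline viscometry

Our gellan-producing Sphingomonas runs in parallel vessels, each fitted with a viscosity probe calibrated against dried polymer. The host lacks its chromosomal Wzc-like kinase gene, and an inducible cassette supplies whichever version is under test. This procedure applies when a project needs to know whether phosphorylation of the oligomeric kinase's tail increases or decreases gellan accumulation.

1. Keep the tail tyrosines in every cassette. Their hydroxyls can hold subunits together, so phenylalanine replacements may imitate phosphorylation and reverse your conclusion.
2. Express wild-type kinase and an inactive Walker A lysine-to-alanine version, each with and without the phosphatase gene. This varies phosphorylation while preserving the tail.
3. Compare calibrated yields per biomass. A rise with inactive kinase and a fall without phosphatase indicate inhibition. The opposite indicates stimulation.
4. Check that both inactive-kinase strains agree, as expected if the phosphatase works by undoing this kinase's activity.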